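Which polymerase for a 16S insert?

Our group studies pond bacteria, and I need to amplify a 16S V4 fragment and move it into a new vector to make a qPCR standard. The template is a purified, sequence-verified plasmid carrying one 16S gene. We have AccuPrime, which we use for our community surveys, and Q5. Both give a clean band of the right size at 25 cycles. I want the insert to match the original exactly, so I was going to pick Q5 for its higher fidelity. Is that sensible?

Best answer: Yes, use Q5.

Fidelity can be a misleading guide when you amplify 16S from a mixed community. There, an unfinished strand from one organism can anneal to a related gene from another and be extended into a chimera. Fidelity ratings describe base misincorporation and do not predict how often that happens, so survey enzymes need to be compared on the chimeras they make from a mock community.

Your template, however, is one plasmid with one 16S gene. An unfinished strand that anneals to another copy is completed with the same sequence it would have had anyway. There is no second parent, and a mock comparison would tell you nothing useful about this job.

What can spoil your standard is a miscopied base, because a clone preserves any error in the molecule it came from. That is exactly what higher fidelity reduces. Keep your working Q5 conditions, purify the product and clone it. Then Sanger sequence the insert from a few colonies and keep one that matches the original.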